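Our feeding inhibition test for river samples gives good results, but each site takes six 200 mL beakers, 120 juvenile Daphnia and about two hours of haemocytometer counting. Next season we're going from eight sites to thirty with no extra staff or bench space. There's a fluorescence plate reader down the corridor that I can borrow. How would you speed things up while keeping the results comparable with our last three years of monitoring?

I'd replace counting with chlorophyll fluorescence first, then shrink the vessels, validating each change separately.

1. Calibrate the reader against haemocytometer counts over your working range. Start with 200 µL in black plates, excitation near 440 nm and emission near 680 nm, with fixed gain and an algal dilution series on every plate.

2. Read triplicate subsamples after fifteen minutes in darkness, mixing just before reading. Include river water blanks and grazer-free controls for every site, because colour, native algae and herbicides alter fluorescence.

3. Try 50 mL in small beakers with your present ratio of water depth to diameter, so both are about 63% of their current size. Avoid tall, narrow tubes, where Daphnia tend to graze less even in clean water, probably because they spend longer climbing and resting. Keep your present volume per animal, which means five juveniles each if you now use twenty per beaker. Keep age, food concentration, duration, temperature and lighting unchanged. Retain your replication initially, since fewer animals make results noisier.

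4. Run both methods on your eight existing sites on two or three dates, plus a reference toxicant series. Compare percentage inhibition, deciding beforehand what disagreement is acceptable from your historical variability. Compare clean-water feeding rates too, since matching the shape may not fully preserve them.

5. Process the thirty sites in batches of ten, each with clean-water controls and the same sample holding time. Keep counting about one sample in ten during the first season.

If the small beakers disagree or prove too variable, keep the originals and stagger batches of eight sites. Fluorescence alone will remove most of the labour.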